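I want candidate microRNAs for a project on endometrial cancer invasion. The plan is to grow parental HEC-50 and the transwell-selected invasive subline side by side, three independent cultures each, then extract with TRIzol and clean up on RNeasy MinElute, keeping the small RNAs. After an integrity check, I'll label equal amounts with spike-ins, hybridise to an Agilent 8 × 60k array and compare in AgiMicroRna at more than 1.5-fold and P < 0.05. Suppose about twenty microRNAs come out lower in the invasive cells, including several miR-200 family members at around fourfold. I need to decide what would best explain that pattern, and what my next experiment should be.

Could the array have produced this pattern by itself? Testing hundreds of microRNAs at an unadjusted P < 0.05 may yield some false hits near 1.5-fold, but chance is a poor explanation for fourfold falls across a co-regulated family. Labelling preferences apply to the same sequences in both lines and largely cancel. Cross-hybridisation could blur which miR-200 members changed, but their shared signal would still have to fall. The family-level result is credible.

The miR-200 family represses ZEB1 and ZEB2, which in turn repress both miR-200 and E-cadherin. Losing miR-200 therefore favours a mesenchymal, invasive state. The best explanation is that transwell selection enriched cells that have undergone an epithelial-to-mesenchymal transition, although expression alone cannot show that the loss drives invasion.

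The next experiment is to restore miR-200. Confirm the affected members by RT-qPCR, then transfect the invasive subline with a miR-200b or miR-200c mimic or a control, and measure Matrigel invasion alongside viable cell number. If the loss is causal, invasion and ZEB1/2 should fall while E-cadherin rises.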